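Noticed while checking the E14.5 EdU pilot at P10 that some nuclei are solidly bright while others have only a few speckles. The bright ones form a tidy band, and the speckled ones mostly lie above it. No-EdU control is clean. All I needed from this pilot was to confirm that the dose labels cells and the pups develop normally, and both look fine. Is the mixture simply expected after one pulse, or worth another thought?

That's just what a single pulse should give, and the pilot has answered my question. EdU is only available for an hour or two, and the two appearances follow from what the cells did afterward:

1. The bright nuclei are mostly neurons born at the division right after the pulse, so they kept their label and settled together. For E14.5, I'd expect them around layer 4 and lower layer 2/3, depending on area.
2. The speckled nuclei mostly come from progenitors that divided again, diluting the label. Those neurons were born later and migrated past the bright band, which is why they lie above it. A few will simply have caught the pulse at the very start or end of S phase.

With a clean control and normal pups, I can keep the dose and go ahead without another pilot. For the real counts, I'll score only heavily labeled nuclei as born at E14.5, using a rule fixed beforehand, such as more than half the nucleus filled. I'll also keep injection time, click reaction and imaging settings constant, and avoid saturating the bright cells so the two groups stay easy to separate.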